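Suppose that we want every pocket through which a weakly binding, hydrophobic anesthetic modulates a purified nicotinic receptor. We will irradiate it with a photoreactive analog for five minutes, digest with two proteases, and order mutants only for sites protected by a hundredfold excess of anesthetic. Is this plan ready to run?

Candidates are being eliminated on one trait, without a second examination. Any true case lacking that trait then vanishes unnoticed. Fly geneticists can similarly discard a useful mutant because its PCR product looks normal, although it lacks detectable protein, possibly through a distant lesion. Here an unprotected adduct is the normal-looking product, and discarding it could leave our map falsely simple.

Change the selection rule first. Limited evidence shows that real sites can stay labeled at this excess, so protection should raise priority, while its absence settles nothing. Add a probe titration spanning roughly 3 to 100 μM. Keep reproducible, unprotected sites that label early and plateau as a second tier. Order their mutants when structural or functional data support a pocket, which may lie one or two helical turns from the adduct.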